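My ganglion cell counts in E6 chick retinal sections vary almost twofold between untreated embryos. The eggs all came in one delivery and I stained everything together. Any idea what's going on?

My best bet is that you are sampling different parts of the retina. At E6, ganglion cell differentiation is still spreading from the centre towards the periphery, so a modest shift in section level or field position can easily change the count twofold. Oblique cuts add to this by making the ganglion cell layer look thicker. Orient the eyes consistently, use sections through the optic nerve head, and count at a fixed distance from it, always on the same side.

Next comes developmental stage. Eggs from one delivery can differ by a stage or two after identical incubation, and ganglion cells are accumulating quickly at this age. Warm and cool spots in the incubator, or different storage times before setting, widen the spread. Stage each embryo by Hamburger and Hamilton criteria (E6 is around HH29 but can span HH27 to 31) and compare like with like. Store eggs at about 15°C, set them within a week, and incubate spares so you can match stages.

The counting itself may also contribute, especially with a cytoplasmic marker such as neurofilament, which makes crowded cells hard to separate. Neurofilament-M and RA4 also transiently label precursors of the other retinal neurons, even near the vitreal surface, adding an excess that changes with stage. A nuclear marker such as Brn3a is easier and more specific. If you use Islet1, exclude horizontal cells with Prox1 and early cholinergic amacrine cells with choline acetyltransferase. Keep section thickness constant, count blind, and express the result per 100 µm of retinal length, averaging three or four spaced sections per embryo.

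You can tell these apart with your existing slides. First recount a few images blind, since poor agreement points to the counting. Then compare matched central fields from your highest and lowest embryos. If the gap closes, it was position. If it persists, and the low embryo also has a smaller eye with labelling that extends less far peripherally, it was probably younger.

If substantial variation remains, use it to calculate how many embryos you need. Where you can treat just one eye, use the other as its control, which removes most of the variation between embryos.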